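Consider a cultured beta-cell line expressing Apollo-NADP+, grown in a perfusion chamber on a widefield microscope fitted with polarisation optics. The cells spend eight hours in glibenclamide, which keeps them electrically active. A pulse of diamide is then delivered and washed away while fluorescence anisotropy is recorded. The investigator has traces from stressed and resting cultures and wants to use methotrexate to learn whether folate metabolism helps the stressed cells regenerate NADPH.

These traces arise because diamide drives NADPH oxidation, and anisotropy falls as free NADP+ accumulates. Recovery therefore reflects both how much NADP+ the cell makes and how well it reduces it. Stress appears to enlarge the pool and recruit folate cycling to reduce the extra NADP+.

Keep all eight hours of stress, but add methotrexate only for the last hour. Present throughout, it can erase the effect being sought, possibly by inhibiting NAD kinase so that the extra NADP+ never forms. Shortening the stress risks missing the adaptation. Include vehicle, resting and continuous-methotrexate cultures for comparison.

Fit baseline, oxidation and washout separately, leaving the final level free. Calculate plateau shift as anisotropy at the end of washout minus anisotropy at the end of baseline. Measure half-time to the midpoint of each trace's own recovery. Folate dependence appears as a lower plateau with little change in half-time, so rate alone misses it.

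Confirm doses and timing in your cell line. The kinase explanation is inferred, and testing it requires measuring NADP pools.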